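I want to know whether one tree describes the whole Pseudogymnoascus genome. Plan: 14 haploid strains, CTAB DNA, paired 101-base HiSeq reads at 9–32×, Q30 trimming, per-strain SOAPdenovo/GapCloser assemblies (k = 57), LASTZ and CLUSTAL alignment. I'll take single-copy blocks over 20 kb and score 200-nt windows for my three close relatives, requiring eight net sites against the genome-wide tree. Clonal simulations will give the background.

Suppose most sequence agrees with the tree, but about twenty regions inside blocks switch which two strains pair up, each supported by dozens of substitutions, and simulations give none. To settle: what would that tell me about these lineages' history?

This would mean that one tree does not describe the whole genome. The lineages would have a predominantly clonal history, with occasional recombination among them or their ancestors.

Under strict clonality, every region shares one genealogy, and conflicting sites arise through repeated or reverse mutations. Those should be scattered. Dozens of neighbouring substitutions supporting the same alternative pairing, in about twenty places, far exceed both the eight-site threshold and the simulated background.

Could short-read misassembly do this, particularly at 9×? To switch a pairing, it would have to give one strain dozens of the particular bases carried by another. Each strain is haploid and assembled from its own reads, so there is no second haplotype to splice in and no shared reference to borrow bases from. Misjoins occur mostly at repeats and tend to break collinearity, whereas these regions lie inside long, aligned, single-copy blocks. Low coverage mainly produces gaps and errors private to one strain, which would not repeatedly match another strain's substitutions. Assembly error is not a credible explanation for twenty such regions.

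I would therefore report the genome-wide tree as the majority history, interrupted by tracts of different ancestry. The pattern alone would not identify whether the exchange involved sex, parasexuality or another route of DNA transfer, but it would reject strictly clonal descent.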